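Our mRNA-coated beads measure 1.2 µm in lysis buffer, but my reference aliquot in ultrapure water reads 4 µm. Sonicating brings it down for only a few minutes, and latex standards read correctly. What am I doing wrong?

My best bet is that the beads really are clumping in the water aliquot, and that water is simply the wrong reference medium. RNA-loaded beads can agglomerate within minutes in pure water, even when stirred, yet stay single in high-salt lysis buffer containing SDS. Correct latex readings largely clear the instrument, and a size that falls with sonication and then rebounds is typical of reversible aggregation. If 1.2 µm is near the nominal size, trust the buffer reading.

There are three causes worth considering, likeliest first.

1. The RNA is probably linking beads together, and the water lacks detergent. Lysis buffer usually contains LiDS or SDS, which probably keeps them apart despite the salt. Adding 0.01 to 0.05% Tween 20 may help, but it is uncharged and may not protect as well.

2. The water is slightly acidic. Ultrapure water absorbs carbon dioxide and drifts towards pH 5.5, which can reduce surface charge. Low salt also releases mRNA from oligo(dT), if that is how yours is attached. Use 10 mM Tris at pH 7.5 with 150 mM NaCl to address both.

3. That aliquot has been damaged by drying, freezing or prolonged time on a magnet. Replace it from well-mixed stock.

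To tell these apart, dilute fresh mRNA-coated beads to the same concentration in water, water with Tween, the Tris saline and lysis buffer. Mix identically and read at 0, 5, 10 and 30 minutes. If Tween or only lysis buffer holds the size down, missing detergent is the likely cause, whereas rescue by Tris saline points to pH or loss of the coating. If fresh beads stay dispersed in plain water, the old aliquot was at fault. Include RNA-free beads in water to test the RNA's role. Check a drop at 400× too, since 4 µm clusters are easy to see.

For routine references, I would use filtered lysis buffer, entering its viscosity if you size by DLS. RNase-free 10 mM Tris at pH 7.5, 150 mM NaCl, 1 mM EDTA and 0.02% Tween 20 is an alternative if the size holds steady in it. Invert just before each reading because the beads settle, and avoid sonicating any whose mRNA you need, as it can shear the RNA.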